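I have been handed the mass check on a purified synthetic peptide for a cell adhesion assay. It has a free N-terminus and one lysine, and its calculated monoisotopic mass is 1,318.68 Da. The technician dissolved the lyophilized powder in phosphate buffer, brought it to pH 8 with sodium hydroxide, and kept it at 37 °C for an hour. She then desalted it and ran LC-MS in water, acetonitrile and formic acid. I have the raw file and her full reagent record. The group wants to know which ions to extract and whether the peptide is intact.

A free N-terminus, a pH adjustment and a warm incubation make me want to check which base was used. Trialkylamines, even fresh or distilled, can carry aldehydes that condense with peptide N-termini. Trimethylamine, triethylamine and tripropylamine can thereby add 12, 26 and 40 Da, respectively. With one of those, I would look for the adduct and pretreat the reagent with n-propylamine for the next preparation.

Here the base was sodium hydroxide, and neither the buffer nor the mobile phase contains a trialkylamine. That source of aldehyde is absent, so I have no reason to predict those adducts or add a scavenger. The ordinary identity check is the right one.

I will calculate each m/z as (M + 1.0073z)/z, which gives 1,319.69 for the singly charged ion and 660.35 for the doubly charged ion. I will extract both, check their isotope spacing, and look for the usual sodium adducts and cleavage products. If the main chromatographic peak has the calculated mass and the expected fragments, I will report the peptide as intact.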